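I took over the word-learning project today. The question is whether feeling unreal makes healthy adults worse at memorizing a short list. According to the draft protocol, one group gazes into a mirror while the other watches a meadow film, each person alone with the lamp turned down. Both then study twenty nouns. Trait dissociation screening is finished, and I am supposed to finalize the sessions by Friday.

A quick verdict of "equal recall, so dissociation doesn't matter" would overlook that my meadow viewers may feel unreal too. Watching passively in that setting can raise depersonalization/derealization at average and high trait levels, narrowing any memory gap.

I'll have controls read a factual piece about architecture for equally long, beside the same lamp. It may still absorb them, so I'll score absorption and unreality separately, before and after. Reading is only lightly validated, so I'll confirm that unreality holds steady at each trait level before trusting a null.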